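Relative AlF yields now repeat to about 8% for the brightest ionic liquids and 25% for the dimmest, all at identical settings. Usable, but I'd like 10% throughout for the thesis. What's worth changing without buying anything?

My best bet is to give the dim liquids more shots and a better background measurement. Scatter that grows as signal falls suggests detection noise on top of a floor near 8%. If so, reaching 10% by averaging alone would take roughly 15 times the shots, so spend them efficiently. Budget from each anion's measured signal, since yields can differ tenfold at similar fluorine exposure.

First compare the scatter within runs with that between runs in your existing data. If the first explains the second, start with steps 1 to 4. Otherwise, go to step 5.

1. Concentrate shots at a few delays around the peak, plus a background point. Keep one full profile per liquid to check that the shapes match.
2. Reduce background by tightening the gate around the fluorescence, realigning the baffles and blocking room light. Interleave off-resonance measurements for subtraction.
3. Raise the detector gain if electronic noise dominates, using one liquid at both settings to link the scales.
4. Raise the ablation fluence for more AlF if you have headroom. This changes the plume and can shift yield ratios, so rerun the reference and every liquid you compare at that setting.
5. Bracket each sample with your reference liquid, recheck the probe wavelength, and standardize degassing and temperature.
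6. Take more independent repeats in shuffled order.

For the thesis, the uncertainty of the mean is probably what you need. Even with 25% scatter, seven independent runs give a standard error below 10%, and at 15% you need only three.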